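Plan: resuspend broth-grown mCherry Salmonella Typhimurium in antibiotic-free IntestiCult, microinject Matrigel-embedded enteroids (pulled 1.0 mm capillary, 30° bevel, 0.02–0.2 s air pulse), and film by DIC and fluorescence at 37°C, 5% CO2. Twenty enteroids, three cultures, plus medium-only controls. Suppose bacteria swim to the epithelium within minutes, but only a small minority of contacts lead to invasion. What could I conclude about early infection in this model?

You could conclude that, in this model, Salmonella reaches the epithelium readily and that the limiting step comes after contact, with most encounters ending without entry.

Might the injection have sheared off flagella and distorted this picture? Damage severe enough to matter would leave bacteria drifting or jiggling in the lumen once the pulse had subsided. Here they swim to the epithelium within minutes, whereas rebuilding full-length filaments takes roughly tens of minutes, so they evidently came through the needle with working flagella. The invasion fraction is also scored among bacteria that made contact, so any left immobile in the lumen would contribute little to it. Needle damage is therefore a poor explanation for the result.

Report the time to first contact and the fraction of contacts followed by invasion for each enteroid, and show their consistency across the three cultures. The medium-only injections give the baseline for epithelial changes caused by puncture. The films would support rapid approach, frequent contact and only occasional invasion as the early course of infection in these enteroids.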